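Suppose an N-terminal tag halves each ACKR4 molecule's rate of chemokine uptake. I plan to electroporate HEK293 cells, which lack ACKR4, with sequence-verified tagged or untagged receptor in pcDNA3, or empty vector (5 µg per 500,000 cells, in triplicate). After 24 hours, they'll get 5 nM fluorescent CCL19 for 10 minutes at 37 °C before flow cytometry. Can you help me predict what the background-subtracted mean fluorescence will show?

Subtracting the empty-vector signal removes autofluorescence and nonspecific uptake. Over ten minutes, the remainder should roughly track the number of accessible receptors multiplied by uptake per receptor, with little time for degraded label to escape.

Unequal transfection or surface delivery could distort that comparison. However, both constructs share a vector, promoter, DNA dose and host, and nothing given suggests that the tag alters abundance. The tagged receptor would need about twice the surface expression to erase the difference, whereas ordinary electroporation variation is more likely to blur the ratio modestly.

Ligand depletion could also compress the difference. Even 100 µL of 5 nM CCL19 supplies about 600,000 molecules per cell for 500,000 cells, so average uptake would have to reach several hundred thousand molecules to matter greatly. A few hundred microlitres gives a reasonable margin for this short pulse. Flow cytometry also counts surface-bound chemokine, but ACKR4 internalises ligand rapidly at 37 °C, so internalised label should dominate in washed cells.

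The tagged receptor should therefore give roughly half the background-subtracted mean fluorescence of the untagged receptor, with both clearly above empty vector. With untagged set to 100%, the expected values are about 50% for tagged and zero, by definition, for empty vector. Individual cells will vary widely because expression is transient, but the arithmetic means should show the approximately twofold difference.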